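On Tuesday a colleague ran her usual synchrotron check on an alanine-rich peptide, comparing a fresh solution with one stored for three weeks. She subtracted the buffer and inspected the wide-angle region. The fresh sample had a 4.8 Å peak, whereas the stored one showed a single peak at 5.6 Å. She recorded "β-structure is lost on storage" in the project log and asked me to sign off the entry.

I could sign only for "packing changes on storage." Strands may keep their 4.8 Å separation in an arrangement that gives no reflection at that spacing, so its disappearance cannot establish that the sheets are gone. The 5.6 Å feature is possibly sheet stacking, which can be tighter than the usual 8–12 Å. She should age an equivalent D₂O sample, free of trifluoroacetate, for three weeks and examine it by infrared and cryo-EM. Fibrils with a prominent, narrow absorption near 1620 cm⁻¹ would mean that β-sheets survived.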